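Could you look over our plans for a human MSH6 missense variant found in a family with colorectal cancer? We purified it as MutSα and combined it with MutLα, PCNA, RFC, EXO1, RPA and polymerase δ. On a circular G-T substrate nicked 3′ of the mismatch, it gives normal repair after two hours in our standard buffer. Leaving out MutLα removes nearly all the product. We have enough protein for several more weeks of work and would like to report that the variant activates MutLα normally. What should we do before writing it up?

How active a variant looks beside wild type can depend on the salt in the tube. An activation defect can be invisible at 100 mM KCl and severe at 140 mM, even when repair truly requires the endonuclease. Spend your protein on comparing salt concentrations.

First, find out what your reactions contain. For each stage, multiply every addition's salt concentration by its volume, add the products, and divide by the reaction volume. Protein stocks can bring in tens of millimolar, so balance all tubes to the same total.

Keep EXO1 low enough that omitting MutLα still leaves little repair, because an excess can excise the long way around the circle. About 0.2 nM with 5 nM DNA is a starting point. Preincubate DNA, MutSα, MutLα, PCNA and RFC for ten minutes at 30 °C with ATP, 4–5 mM magnesium and 0.5 mM manganese, then add the rest. Divalent metal is essential here, although manganese's benefit may vary between preparations. These are yeast conditions, so check them with your wild type.

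Now do the decisive comparison. Run variant and wild type together at 100 and 140 mM total KCl, reducing the upper value if necessary to the highest that leaves wild type unimpaired. At those same totals, run thirty-minute nicking reactions without EXO1, RPA or polymerase, and probe the nicked strand after denaturing electrophoresis. Two hours of repair can understate a partial defect.

From at least three experiments, report (variant − background)/(wild type − background) with each concentration. A decline at higher salt indicates a salt-sensitive defect. If the assays conflict, raise salt in the passing one, lower it in the failing one, and see whether both reverse.

Support for 140 mM is thin and comes from yeast, so your useful range may differ. Even a pass throughout needs a cellular test, because these reactions do not demand every function that cells need.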